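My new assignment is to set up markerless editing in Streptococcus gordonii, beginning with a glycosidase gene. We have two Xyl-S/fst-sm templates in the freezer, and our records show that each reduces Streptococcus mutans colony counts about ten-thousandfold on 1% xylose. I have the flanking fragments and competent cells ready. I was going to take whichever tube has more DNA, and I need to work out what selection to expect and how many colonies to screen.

Matching performance in S. mutans does not make these templates interchangeable. In S. gordonii, XylR(A7T) can give roughly thousandfold selection, while XylR(A7S) gives essentially none. Discounting our old figure tenfold would miss that possibility entirely. The cause is unknown and strain coverage is thin, so I need my own measurement.

First I will sequence the repressor, promoter, ribosome binding site, and toxin gene in both templates, obtaining A7T if neither has it. I will also check our genome for a matching antitoxin. Then I will insert the variants at the glycosidase locus and plate dilutions of several clones with and without xylose.

R is CFU/mL without xylose divided by CFU/mL with it. I want at least 1,000 and normal uninduced growth. If R is near one, I will switch variants and test a second locus.

With replacement frequency f, the correct fraction is p = f/(f + 1/R), and ln(0.05)/ln(1 − p) colonies give a 95% chance of a hit. At f = 0.001, that is five with thousandfold selection and about 3,000 without selection. Finally, I will compare against a no-DNA control, confirm marker loss, and sequence the edit.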